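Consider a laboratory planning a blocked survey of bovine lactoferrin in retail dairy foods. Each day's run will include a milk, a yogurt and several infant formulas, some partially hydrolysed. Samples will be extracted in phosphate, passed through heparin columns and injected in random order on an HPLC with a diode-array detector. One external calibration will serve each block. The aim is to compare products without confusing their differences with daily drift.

Establish spike recovery for every product before assigning it to a block. Prepare triplicates with and without an addition close to the expected content, extract twice with warm 200 mM phosphate at pH 8, and calculate:

Recovery (%) = 100 × (spiked mean − unspiked mean) / amount added.

Blocking and randomisation handle drift, but a preparation loss follows its product into every run, and external calibration leaves it uncorrected. One phosphate extraction serves milk and yogurt well while missing roughly half the lactoferrin added to certain partially hydrolysed formulas. Equal contents then appear different. Findings for such formulas vary among laboratories, which is why each needs its own check.

Lowering the pH to 6 and including urea both raise recovery from hydrolysed formula, and 2 M urea still permits heparin capture. These gains are established for freshly added protein, so treat recovery of lactoferrin incorporated during manufacture as unknown.

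Admit products recovering 90–110% to the survey with the double plain extraction. For those below 90%, use 200 mM phosphate at pH 6.0 containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20 in every block.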